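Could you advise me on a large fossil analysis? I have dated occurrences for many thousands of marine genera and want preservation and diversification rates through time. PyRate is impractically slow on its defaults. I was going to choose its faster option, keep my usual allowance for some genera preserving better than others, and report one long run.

Take the faster Gibbs sampler, but remove that allowance, the -mG flag. Combined on large datasets, they can converge falsely: your run could look perfect while another gives quite different preservation rates. How often this happens is unsettled, and no later correction exists. Run ten age-randomised replicates and plot their preservation rates together, bin by bin, before merging anything. Treat wide gaps as suspected nonconvergence. Without -mG, expect Gibbs and Metropolis-Hastings to be practically interchangeable, and verify this on a subset. Tell readers that your model omits preservation differences among genera.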